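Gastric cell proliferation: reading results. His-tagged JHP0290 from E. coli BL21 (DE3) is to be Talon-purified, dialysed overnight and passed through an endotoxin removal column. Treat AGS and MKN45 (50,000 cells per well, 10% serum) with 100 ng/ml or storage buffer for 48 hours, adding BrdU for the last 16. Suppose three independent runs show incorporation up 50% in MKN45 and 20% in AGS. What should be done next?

A protein made in E. coli may carry lipopolysaccharide, which storage buffer would not control for. The dose, however, limits this risk. Even if the removal column left 1 endotoxin unit per microgram, 100 ng/ml protein would deliver 0.1 unit/ml, or roughly 10 pg/ml. Gastric epithelial lines respond weakly to lipopolysaccharide, and proliferative effects would generally require nanograms to micrograms per millilitre. Carryover would therefore need to be at least a hundredfold higher, which is unlikely after affinity purification and endotoxin removal.

BrdU also measures DNA synthesis rather than cell number. Serum and increasing cell density could limit the room for stimulation, but both are shared with the controls and would more probably compress an increase than create one.

The results are best read as JHP0290 stimulating DNA synthesis, clearly in MKN45 and modestly in AGS. The next step is a dose response, for example from 10 to 1,000 ng/ml, with direct cell counts at 48 and 72 hours in subconfluent cultures to confirm net growth. Cell-cycle and signalling analysis can follow, starting with MKN45. A routine endotoxin measurement can document the batch, but the work need not wait for it.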